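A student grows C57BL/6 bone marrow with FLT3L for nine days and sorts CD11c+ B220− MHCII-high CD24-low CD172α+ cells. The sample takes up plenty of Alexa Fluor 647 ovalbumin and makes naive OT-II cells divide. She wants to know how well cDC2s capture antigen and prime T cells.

**Can she credit both activities to cDC2s?**

No. Half her gate or more may be CD115+ CX3CR1+ DC-lineage precursors, which capture antigen avidly but prime poorly. Pooling them with cDC2s inflates uptake and dilutes priming per cell.

**How should she sort instead?**

She should stain cold, collect CD115− CX3CR1− cDC2s from that gate, and divide them into CD83+ mature and CD83− immature cells.

**What should she expect on repeating both assays?**

The cDC2s should prime strongly despite modest uptake, while double-positive cells tested alongside should show the opposite pattern.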